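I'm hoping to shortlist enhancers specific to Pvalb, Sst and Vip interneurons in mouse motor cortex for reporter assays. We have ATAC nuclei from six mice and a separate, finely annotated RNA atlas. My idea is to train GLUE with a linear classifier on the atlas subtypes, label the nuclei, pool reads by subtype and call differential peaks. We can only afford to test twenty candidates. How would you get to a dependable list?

Training on the atlas labels is the natural move, but that extra loss makes GLUE worse at labeling ATAC nuclei. Misassigned nuclei mix your subtype pools and can make a specific enhancer look shared, so settle the labels first.

Run GLUE without the classifier, then give each nucleus the commonest subtype among its 30 nearest RNA neighbors. Check accessibility at known subtype markers, since even the best method does poorly on hard datasets. Next, pool reads by subtype and mouse, test each subtype against the others, and rank peaks by specificity and consistency across animals.

Should you want to give supervision a chance, use annotated cortex ATAC data. Compare weight zero with a few positive weights across several seeds, always with that same neighbor vote, and score balanced accuracy on held-out mice. Accept a weight only if its advantage exceeds the seed variation and it survives a check for overconfidence on types your atlas lacks.

Until then, choose your twenty candidates from the unsupervised labels.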